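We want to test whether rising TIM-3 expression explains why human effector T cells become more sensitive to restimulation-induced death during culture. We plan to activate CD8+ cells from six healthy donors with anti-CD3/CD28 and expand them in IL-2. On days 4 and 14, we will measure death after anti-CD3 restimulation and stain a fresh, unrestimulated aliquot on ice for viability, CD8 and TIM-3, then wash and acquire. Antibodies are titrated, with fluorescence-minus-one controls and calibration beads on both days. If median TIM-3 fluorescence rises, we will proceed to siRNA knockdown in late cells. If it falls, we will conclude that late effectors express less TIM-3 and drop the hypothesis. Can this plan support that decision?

If late effectors really make less TIM-3, the day 14 median should fall, and your titration, beads and fluorescence-minus-one controls would make staining or instrument drift an unlikely explanation. The unrestimulated aliquot also avoids selectively losing TIM-3-high cells in the death assay, and six paired donors should reveal a large, consistent change.

But could the median fall while the cells hold just as much TIM-3, or more? You're staining intact cells on ice, so the antibody sees only the surface. That signal depends on delivery, internalization and shedding as well as production, and TIM-3 can reside in intracellular compartments. A recently activated day 4 blast may well distribute it differently from a cell that has spent two weeks in IL-2. The late cell will probably be smaller too, which could lower fluorescence even at the same surface density.

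Would a hidden pool matter for death, though? If TIM-3 could act only from the surface it occupied before restimulation, perhaps not. But an internal store could reach the membrane after anti-CD3, or influence signaling from vesicles, and your siRNA would deplete that store too. So total TIM-3 could rise and sensitize the cells while your median falls. I don't know that this happens in your cultures, but none of your controls distinguishes it from real loss.

A misleading rise is less troubling, because the knockdown would then test causation. A misleading fall would end the project without that test.

So the plan can justify proceeding, but it can't justify dropping the hypothesis. I'd add a fixed, permeabilized aliquot on both days to measure total TIM-3, using a clone validated after fixation and matched background controls. Go on to knockdown if either surface or total TIM-3 rises, and drop the rising-expression explanation only if neither does.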